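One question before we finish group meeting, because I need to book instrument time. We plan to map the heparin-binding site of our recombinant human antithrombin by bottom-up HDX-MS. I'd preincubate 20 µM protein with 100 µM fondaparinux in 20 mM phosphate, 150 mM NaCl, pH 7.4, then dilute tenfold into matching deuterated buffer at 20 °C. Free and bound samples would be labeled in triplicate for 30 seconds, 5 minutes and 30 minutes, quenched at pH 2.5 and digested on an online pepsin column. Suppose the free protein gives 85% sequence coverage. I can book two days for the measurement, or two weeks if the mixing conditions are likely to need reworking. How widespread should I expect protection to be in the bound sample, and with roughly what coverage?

The first thing that could force new mixing conditions is losing occupancy on dilution. You will have 2 µM protein and 10 µM fondaparinux during labeling, leaving about 8 µM ligand free. Taking a typical dissociation constant of 50 nM at this ionic strength, occupancy is above 99%, and even tenfold weaker binding gives about 94%. Glycoform differences should therefore not matter much. A large latent or cleaved fraction would weaken the signal, but nothing you describe suggests one.

Will protection stay at the contact site? I would not expect it to. The pentasaccharide binds helix D, helix A and the N-terminal region, but it also activates the serpin, forming helix P, extending helix D and tightening sheet A. Some distant peptides should change too, and the expelled reactive loop hinge may exchange faster, so protection alone will not identify contacts.

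That leaves whether 85% coverage, measured on free protein, carries over to the bound sample. At pH 2.5 the ligand's sulfates remain charged while the protein becomes strongly positive, so aggregation or poorer digestion could cost you the very peptides you want. However, that is mainly a concern with long heparin chains that bridge proteins. A pentasaccharide at 10 µM or less, with salt present, is much less likely to do it, and should largely wash through the trap. It merits one injection rather than a longer booking.

I expect strong protection around the binding site, weaker patches across the allosterically coupled regions, and little change in most remaining peptides, with roughly 80 to 85% coverage shared between states. I am fairly confident of that, more so of the pattern than of the exact coverage. Book the two days, and start with an undeuterated bound digest to compare helix D peptide recovery against the free protein.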